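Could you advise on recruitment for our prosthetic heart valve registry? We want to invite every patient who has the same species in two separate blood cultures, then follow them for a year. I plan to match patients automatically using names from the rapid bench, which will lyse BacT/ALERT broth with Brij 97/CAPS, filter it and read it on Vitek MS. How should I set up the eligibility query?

Include colony identifications, or you will lose patients with *Cutibacterium acnes*. That preparation names most species but misses this one, and often *Neisseria meningitidis* in seeded bottles, although colonies of both identify.

Have the bench subculture untreated broth from every positive bottle immediately, including anaerobically, with suspected meningococci handled in a biosafety cabinet. Results differ between labs, so ask them to compare both routes for these species in seeded bottles containing blood, and use colonies wherever only those succeed. Keep patients with unnamed cultures pending, and decide their eligibility once the colonies are identified.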